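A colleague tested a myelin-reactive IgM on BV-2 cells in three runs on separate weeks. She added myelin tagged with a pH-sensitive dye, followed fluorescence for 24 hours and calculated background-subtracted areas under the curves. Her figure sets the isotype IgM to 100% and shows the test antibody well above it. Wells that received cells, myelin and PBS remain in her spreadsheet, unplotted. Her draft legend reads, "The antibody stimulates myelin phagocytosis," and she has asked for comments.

A gap like this arises when the test antibody lifts uptake, when the control IgM depresses it, or when both happen together. Writing T for test, C for isotype and V for vehicle, T/C = (T/V)/(C/V). A control that removed a fifth of basal uptake would therefore put an inactive antibody at 125% on her chart. Setting the isotype to 100% hides that possibility, so the legend is not yet supported.

The essential revision is to restore the PBS wells, provided PBS matches the antibody buffer. She should compute all three ratios for each run, average their logarithms, and present the back-transformed means with 95% confidence intervals. "Stimulates" can stay only if the lower limit for T/V exceeds 1. If the lower limit for T/C also does, she can call the effect specific. If T/C alone clears that bar, she has shown only that the two antibodies differ.

Suppression has been described by just one laboratory, so her own C/V is the best guide. A low value warrants repeating the assay with a different nonbinding IgM.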